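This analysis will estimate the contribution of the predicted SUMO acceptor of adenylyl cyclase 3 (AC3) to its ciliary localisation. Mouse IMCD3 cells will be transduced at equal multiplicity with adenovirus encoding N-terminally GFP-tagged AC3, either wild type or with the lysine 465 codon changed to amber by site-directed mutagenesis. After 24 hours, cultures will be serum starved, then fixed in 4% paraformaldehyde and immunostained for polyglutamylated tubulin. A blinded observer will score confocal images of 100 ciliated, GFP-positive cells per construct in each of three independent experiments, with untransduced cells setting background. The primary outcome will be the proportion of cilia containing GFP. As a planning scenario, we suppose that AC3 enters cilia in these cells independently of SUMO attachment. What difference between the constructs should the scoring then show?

Amber is the stop codon UAG. IMCD3 cells have no amber suppressor tRNA, so translation of the mutant will end after residue 464 of a protein roughly 1,145 residues long. The product will keep the first six transmembrane helices and much of the first catalytic domain, but lose the second set of six helices, the second catalytic domain and the C terminus. Because GFP is at the N terminus, the fragment can still fluoresce, and cells expressing it will qualify for scoring.

Such a fragment is unlikely to fold and traffic normally, and will probably be retained in the endoplasmic reticulum or degraded. Occasional readthrough should supply too little full-length protein to compensate. We therefore expect GFP in a high proportion of wild-type cilia and in few mutant cilia, probably near background, even though SUMO plays no part in entry under our scenario. That is the same result that a requirement for SUMO would produce, and neither blinding nor equal multiplicity can separate the two explanations.

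The mutant will therefore be remade as K465R, which preserves the length and positive charge of the protein while removing the acceptor amine. Could arginine itself disturb folding or membrane delivery? This is a conservative change at a site that must be exposed if it is modified, so a gross defect is unlikely. An anti-GFP immunoblot will confirm full-length protein at comparable levels, and any loss from cilia will be checked with a second mutant that alters the acidic residue of the SUMO motif while keeping the lysine.

With K465R, SUMO-independent entry should give similar proportions of GFP-positive cilia for the two constructs. With the amber construct, a large deficit is expected from truncation alone and cannot be used to estimate the contribution of SUMO.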